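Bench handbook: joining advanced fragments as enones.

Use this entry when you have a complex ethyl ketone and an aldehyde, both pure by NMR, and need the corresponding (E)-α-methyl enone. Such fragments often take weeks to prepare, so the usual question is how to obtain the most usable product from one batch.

1. Protect the ketone's remote alcohols as silyl ethers, because acetates and carbonates can cause degradation.
2. Add LiTMP (2 equivalents) dropwise to the ketone (0.05 M, THF) at −78 °C, and allow 30 minutes for deprotonation.
3. **Warm only to an internal −50 °C for 20 minutes.** Exceeding −30 °C can ultimately give about one part Z to three parts E. Recooling and excess DBU will not reliably correct this.
4. Add aldehyde (1.5 equivalents) at −78 °C. After 2 hours, quench with bicarbonate and chromatograph. Pool the adducts, since those from cold enolization eliminate selectively.
5. Install the leaving group with acetic anhydride (4 equivalents) and DMAP (5 equivalents) in THF (0 °C, 30 minutes). Quench at pH 7 and purify.
6. Eliminate with DBU (35 equivalents, THF, room temperature, overnight), then quench at pH 7.
7. Integrate the β-vinyl signals before purification alters their ratio. E is normally downfield and shows an α-methyl to γ-proton NOE.

The evidence is narrow, so compare enolization temperatures for new substrates on a small scale, through elimination.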